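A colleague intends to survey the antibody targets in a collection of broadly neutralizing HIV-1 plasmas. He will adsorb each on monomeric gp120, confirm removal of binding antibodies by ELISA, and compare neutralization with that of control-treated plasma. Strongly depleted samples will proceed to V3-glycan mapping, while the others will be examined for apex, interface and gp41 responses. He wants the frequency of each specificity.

The branching step risks undercounting V3-glycan responses. Certain N332-dependent broad plasmas lose little neutralization on gp120, and a clean ELISA does not protect against this. Experience is mixed across labs, so he should record how his own N332-dependent samples deplete.

To identify them, he can titrate plasmas on single and double N332-supersite glycan knockouts beside the corresponding wild types. A fall in ID50 of over 2-fold in more than three backgrounds counts as dependence. He should remove the branch and give the whole collection this test.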